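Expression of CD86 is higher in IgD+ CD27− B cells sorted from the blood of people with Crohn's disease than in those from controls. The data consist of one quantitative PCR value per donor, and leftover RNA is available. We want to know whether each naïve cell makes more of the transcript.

Suppose a fraction f of gated cells are memory cells expressing M, while naïve cells express N. The linear-scale mean is N + f(M − N). With N and M unchanged, groups still differ by Δf(M − N).

Restaining the same markers cannot reveal f. Estimates conflict inexplicably, from roughly 0.3 with computational CITE-seq gating to far less with fluorescence sorting. Therefore, estimate each donor's f from heavily mutated receptor sequences, and test whether adjustment changes your conclusion.

Reserve CD20/CD21/CD24 gates for demonstrated contamination. Tested only computationally, they cost cells without ensuring Δf = 0.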